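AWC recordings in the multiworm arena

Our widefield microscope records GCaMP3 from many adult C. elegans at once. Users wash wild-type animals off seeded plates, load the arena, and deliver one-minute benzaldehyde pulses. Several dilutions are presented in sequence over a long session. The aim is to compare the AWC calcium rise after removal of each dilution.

1. Hold worms on food-free plates before loading. Freshly fed adults may show no removal response at all. If they begin responding as they starve in the arena, later dilutions will falsely appear more effective.

2. Establish the wait with separate batches at 0, 15, 30, 60 and 120 minutes, and take the shortest that responds reliably. Reports from other labs are mixed, so this also tests whether feeding matters here.

3. Log time off food at every pulse and match it across dilutions, using fresh batches as needed. Minutes in the arena count as starvation.

4. Include buffer-only switches at matching times, because prolonged starvation can increase spontaneous activity and noise alone yields positive peaks.

5. Calculate ΔF/F₀ = (F − F₀)/F₀ from a fixed baseline window for at least ten animals per condition. Show individual peaks with the mean so that nonresponders remain visible.

6. If an arena stays flat, run starved wild type in the same session before adjusting anything. Their response verifies both the indicator and the delivery.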